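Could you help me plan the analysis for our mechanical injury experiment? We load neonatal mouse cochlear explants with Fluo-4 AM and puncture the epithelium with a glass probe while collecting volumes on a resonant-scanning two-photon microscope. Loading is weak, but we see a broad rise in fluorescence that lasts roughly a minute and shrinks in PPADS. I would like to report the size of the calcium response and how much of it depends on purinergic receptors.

Start by puncturing explants that have received the loading solution without Fluo-4. Wounded cochlear tissue can brighten by itself under two-photon excitation, probably because ATP shrinks supporting cells and changes its optics. This also takes about a minute to fade and is reduced by PPADS, so your observations fit either source.

Match the age, cochlear turn, probe travel, imaging depth, wavelength, power and gain. Use several animals, since one flat recording can miss an intermittent signal. The evidence comes from a single microscope, so you need to establish the size on yours.

For both groups, subtract a quiet background region and calculate ΔF = F − F₀, where F₀ is the mean over the 30 seconds before puncture. Compare ΔF directly, because the dim unloaded tissue will give inflated ratios. Then puncture fresh sites before and during PPADS in loaded and unloaded explants, with drug-free pairs to check order effects.

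Call the response calcium where it follows loaded cells and clearly exceeds the unloaded response. Its drop in PPADS must also exceed the unloaded drop. Until then, describe it as PPADS-sensitive fluorescence.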